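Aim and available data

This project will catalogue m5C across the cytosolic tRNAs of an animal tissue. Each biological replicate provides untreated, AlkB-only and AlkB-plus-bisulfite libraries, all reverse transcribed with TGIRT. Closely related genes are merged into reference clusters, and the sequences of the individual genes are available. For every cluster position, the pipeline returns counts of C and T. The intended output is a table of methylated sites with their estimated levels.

Before calling sites, we will flag every position where expressed members differ between C and T. Modified uridines, especially probable acp3U at position 20, withstand AlkB and can be read as C, mimicking methylation reproducibly. Using AlkB-only reads assigned by other positions, we will estimate the C-encoding share, f, and the U-to-C misreading rate, e. A flagged site will qualify only if retention clearly exceeds (1−f)·e or persists in independently identified C-encoding transcripts. We will not divide retention by f unless e is negligible, since that would amplify false signal.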